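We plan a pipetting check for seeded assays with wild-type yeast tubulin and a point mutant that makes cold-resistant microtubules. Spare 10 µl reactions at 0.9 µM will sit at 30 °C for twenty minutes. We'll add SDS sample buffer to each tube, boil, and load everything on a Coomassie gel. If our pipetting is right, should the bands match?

Best answer: A substitution could upset antibody recognition, but you are using a general stain. What catches my eye is a potentially assembly-prone protein held at a concentration chosen for its normal counterpart. Such proteins can polymerise or clump in solution. When measuring growth rates, that is the reason to dilute a mutant well below the wild-type range, keeping a 1:1 blend in reserve.

It may well happen in your tube, but it can mislead only if the readout depends on the protein's assembly state. Boiling in SDS dissociates polymer, and you discard no fraction, so assembled and free tubulin end up together.

Expect matching bands, with about 1 µg of tubulin per lane, and run the check as written.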